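Unless something stops them, reactions continue between the making of a material and its use. During long preparation of plasma, a drug metabolite can disappear, probably by decomposing into a related compound. The analyst may then report that it never circulated in the patient.

The enzyme ACE2 offers a second example. While it sits in culture fluid, it probably trims away the tag meant for its purification, and the poor harvest resembles failed production. Both losses occur in an interval that nobody examines, and are assigned to another stage.

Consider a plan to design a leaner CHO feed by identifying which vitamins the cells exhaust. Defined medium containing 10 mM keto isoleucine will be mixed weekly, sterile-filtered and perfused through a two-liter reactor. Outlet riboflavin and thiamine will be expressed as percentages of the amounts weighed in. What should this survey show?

The unexamined interval here runs from weighing to feeding, and losses within it will be assigned to metabolism. Riboflavin is likely to look more heavily consumed than it is. Its vulnerability is a particular fact about this additive, which can remove around two thirds from fresh medium, on limited evidence and by an unestablished mechanism. Thiamine should read fairly, since its adducts leave its concentration essentially intact.

Before redesigning the feed, quantify riboflavin by standard addition in finished medium with and without the keto acid. Repeat after a week's storage and after cell-free incubation under reactor conditions. Base demand on the measured inlet, less the outlet and any chemical loss in the vessel.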